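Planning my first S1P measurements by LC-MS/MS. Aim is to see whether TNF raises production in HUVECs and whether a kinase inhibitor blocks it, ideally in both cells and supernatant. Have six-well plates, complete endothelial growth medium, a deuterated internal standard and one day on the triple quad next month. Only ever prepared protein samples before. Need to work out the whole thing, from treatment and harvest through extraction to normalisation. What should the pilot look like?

I'll run a small pilot at one time point, with a rehearsal extraction beforehand and the facility confirming its S1P method before my instrument day.

1. I'll treat confluent, early-passage HUVECs with vehicle, TNF (10 ng/mL), inhibitor or both, in triplicate. Matching plates will provide protein measurements.
2. Serum contains S1P, so I'll wash and switch to 1 mL basal medium with 0.1% fatty-acid-free BSA for 2 h. The inhibitor (100 nM PF-543 for SPHK1) goes in for the last hour, with matched DMSO, followed by TNF for 15 min. Cell-free medium serves as the blank.
3. On ice, I'll collect the medium and spin out debris, then rinse the cells with cold PBS and scrape into 500 µL cold methanol. Every sample gets about 10 pmol internal standard before extraction and can wait at -80 °C.
4. Methanol precipitation is simplest because there is no phase to lose. I'll add four volumes to 500 µL medium, vortex and sonicate all samples, and spin at 16,000 g for 10 min. The supernatants get dried under nitrogen, redissolved in 100 µL methanol and spun again.
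5. I'll need unlabelled S1P for a curve, roughly 0.5 to 500 nM, with matching internal standard. A C18 column with a formic acid and methanol gradient suits positive mode, monitoring 380.3/264.3 for S1P and 387.3/271.3 if my standard is d7. S1P carries over, so blanks follow high standards, and a pooled sample tracks drift.
6. I'll report cells as pmol/mg protein and medium as blank-subtracted pmol released per mg cell protein.

Medium S1P may be near the detection limit, in which case I'll pool wells or collect for 2 to 4 h. If the matrix suppresses the signal, acidified chloroform/methanol is cleaner, keeping the lower phase. Since levels also reflect breakdown, a C17-sphingosine pulse is the better follow-up for production itself. Any effect then needs three independent cultures.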